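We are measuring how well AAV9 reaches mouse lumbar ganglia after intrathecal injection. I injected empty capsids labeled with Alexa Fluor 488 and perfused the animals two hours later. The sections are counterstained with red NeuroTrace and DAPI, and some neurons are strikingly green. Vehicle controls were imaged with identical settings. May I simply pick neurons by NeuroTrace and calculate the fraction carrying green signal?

Yes, go ahead. NeuroTrace selection becomes a concern after weeks of strong viral reporter expression, when some bright neurons can lose their Nissl staining and others are replaced by satellite cells. Your capsids carry no gene to express, and two hours is too short for that replacement.

Code the slides, hide the green channel, and outline neurons with visible nuclei. Apply one threshold derived from the vehicle controls, then calculate 100 × positive neurons/outlined neurons for each mouse. Report this as the percentage of neurons with capsid signal.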